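When does a silent assay mean that nothing happened? I often think about GSK′872, a drug that binds and blocks the purified kinase RIPK3. Look for that binding in cells through a change in the protein's heat stability, and you see none. Nobody knows why.

Or consider protein made in endotoxin-free E. coli. It can be cleared by an assay for the endotoxin sensor TLR4 and go on to activate human immune cells, probably because bacterial lipoproteins trip a different sensor. The chemistry is unrelated, but both assays insist on one particular response that real activity can do without.

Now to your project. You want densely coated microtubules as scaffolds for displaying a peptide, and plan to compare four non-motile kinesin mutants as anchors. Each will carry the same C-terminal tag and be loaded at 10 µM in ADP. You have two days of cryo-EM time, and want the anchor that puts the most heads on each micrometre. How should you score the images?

You need a head count, so beware of any score that adds a qualification, since it will overlook those that don't qualify. The tempting one is the 80 Å layer line. Where those assays insist on stabilisation or on TLR4, this insists on even spacing. A mutant that grips well but swivels would look sparse, and you might discard your best anchor.

As that line reflects both order and occupancy, rank by real-space density instead. Sum unselected segments, average along the axis, and scale to the tubulin wall, matching defocus and protofilament number. Integrate a broad outer band to get M, then calculate (M − M_bare)/(M_saturated − M_bare) from bare and saturated wild-type controls. This score is only a proposal, so check its spread among saturated replicates. Keep any dense sample with a weak line as a disordered binder, and verify it by co-sedimentation in your ADP buffer.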